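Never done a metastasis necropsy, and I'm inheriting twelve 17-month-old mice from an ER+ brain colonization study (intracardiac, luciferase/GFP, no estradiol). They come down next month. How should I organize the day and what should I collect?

I'd take six mice a day over two days, with one person dissecting and another imaging and recording. Allow 45 minutes each, mix groups across days, and practice perfusion and brain removal beforehand. Get the previous owner's imaging records, primary endpoint and approved protocol now.

Plan for tumor outside the brain too, since aged mice can support ER+ metastases without estradiol, even after ovariectomy. This varies by line, so check head and body signal separately now. Monitor closely, since systemic burden or age itself may bring mice down early.

Prelabel everything, then take each mouse through the same sequence:

- Weigh it, give luciferin at 150 mg/kg intraperitoneally, and image at the study's usual interval, typically 10 to 15 minutes.
- Under terminal anesthesia, collect cardiac blood for serum, then perfuse with about 20 mL of cold PBS. Fixative at this stage would kill the luciferase signal.
- Remove the brain first and image it promptly in 300 micrograms/mL luciferin. Image the skull separately, because head signal can come from bone or meninges.
- Image the liver, lungs, ovaries, adrenals, kidneys, spine and hindlimbs, then the carcass to catch missed sites. Keep bright organs away from dim ones.
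- Fix those organs, a mammary gland and any masses in ten volumes of formalin for 24 to 48 hours, then transfer to 70 percent ethanol. Snap-freeze pieces of large lesions first, and decalcify fixed bones in EDTA.
- Weigh and fix the uterus as a readout of estrogen exposure, since ovarian function varies at this age and estradiol immunoassays are unreliable at low levels.

For lesion counts with native GFP, fix whole brains overnight in cold 4 percent paraformaldehyde, sink them in 30 percent sucrose and freeze in OCT. Paraffin gives better morphology and convenient ER and Ki67 staining, but you'll need GFP or cytokeratin antibodies to find small lesions. If RNA matters, snap-freeze the same hemisphere from every mouse.

Old mice develop spontaneous tumors and autofluorescent lipofuscin, so confirm lumps and green specks by immunostaining. Keep the signal-negative brains too, since imaging misses small deposits.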